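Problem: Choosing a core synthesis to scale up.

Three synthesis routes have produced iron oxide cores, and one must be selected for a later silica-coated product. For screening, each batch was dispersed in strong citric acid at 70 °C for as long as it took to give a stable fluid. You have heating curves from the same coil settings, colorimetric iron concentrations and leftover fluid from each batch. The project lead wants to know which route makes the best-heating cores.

Likely trap: A ranking by watts per total iron may reward whichever batch was etched least. Warm citric acid often converts about half the iron into complexes and ultrasmall fragments, which the color assay counts although they barely heat. The share varies with preparation, so it can reverse the order.

Remedy: Rank on heat per mass of magnetic oxide, measured separately in each finished fluid. A shared correction factor cannot repair the ranking.

1. Freeze a sealed aliquot of known volume at about 250 K and record moment against field to about 5 T.
2. Remove the diamagnetic signal of the water and holder. Extrapolate the linear high-field region to zero field to obtain the spontaneous moment, m₀, which excludes paramagnetic iron.
3. Size the treated cores by electron microscopy and choose a matching bare-core specific magnetization, σ. Use about 50 A·m²/kg for 7–8 nm. Avoid bulk values, and correct any coated-powder value for its coating.
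4. Calculate c = m₀/(σ × aliquot volume) in SI units. The number is also the concentration in mg/mL.
5. Find P = sample heat capacity × dT/dt, allowing for background heating and heat loss. Divide by c × heated volume, expressed in grams, for the specific loss power.

Verification: Compute the magnetic fraction, F = 0.70c/(total iron concentration). Citrate-free dispersions of the same cores should come out near one. If they do not, recheck σ and the calibrations. Batches with low F should show a rising high-field line and an upturn in field-cooled magnetization at low temperature.

Decision: Tabulate specific loss power with σ, F, field amplitude and frequency. Each result is proportional to its σ, so treat routes as tied if that uncertainty covers the gap. Total iron would still be the right basis for comparing these exact fluids per administered iron dose.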